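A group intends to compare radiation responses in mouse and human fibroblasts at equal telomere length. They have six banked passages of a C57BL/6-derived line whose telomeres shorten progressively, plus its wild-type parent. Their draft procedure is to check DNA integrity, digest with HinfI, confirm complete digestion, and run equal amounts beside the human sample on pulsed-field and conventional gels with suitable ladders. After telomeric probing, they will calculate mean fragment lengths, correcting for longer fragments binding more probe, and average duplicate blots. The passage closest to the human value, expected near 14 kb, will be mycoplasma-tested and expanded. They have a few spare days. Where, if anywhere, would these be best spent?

Degraded DNA, incomplete digestion, poor resolution of long fragments and probe weighting are all covered, and duplicate blots will show the scatter. The group should get a good measurement of terminal restriction fragment length. But would two samples at 14 kb have equal telomeres?

Each fragment contains the repeat tract plus the DNA running inward to the first HinfI site. In human cells, that extra segment, including variant repeats, commonly contributes a few kilobases. Among passages of one line it is roughly constant, so the ranking should hold. Mouse chromosome ends have different adjoining sequences, however, and there is no reason to assume the same contribution. A difference of a few kilobases matters little for long wild-type mouse telomeres, but at 14 kb it could select the wrong passage. The residual mismatch would then be read as a species difference in radiation response.

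Would anything in the draft expose this? Complete digestion cannot remove DNA that lacks sites, and both gel types measure the same fragments. The wild-type parent confirms shortening without revealing the offset. Additional enzymes might trim the fragments, but an unchanged smear could simply mean that the adjoining repeats resist those enzymes too.

The spare days should therefore go to a measurement that excludes flanking DNA. Metaphase quantitative FISH with a telomeric PNA probe suits cultured fibroblasts, reports repeat signal per chromosome end, and allows interstitial signals to be excluded. Measuring per end also avoids confusion from differing chromosome numbers. Absolute calibration is unnecessary for matching, provided the samples are hybridised together and imaged at identical, unsaturated settings.

They should run this on the human cells and the six passages, using the cultures thawed for DNA, before committing to expansion. If it selects the same passage as the blots, they can proceed with that one. If it differs, they should expand the passage whose repeat signal matches the human cells, and if none comes close, use the nearest while dropping the claim of equal length.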